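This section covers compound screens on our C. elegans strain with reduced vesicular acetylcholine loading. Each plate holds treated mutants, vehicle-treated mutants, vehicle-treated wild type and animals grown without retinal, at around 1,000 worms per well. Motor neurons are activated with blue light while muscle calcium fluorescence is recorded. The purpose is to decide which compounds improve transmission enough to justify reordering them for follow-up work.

1. Stimulate for about 120 seconds and score how well the response lasts. Loading mutants can peak normally, probably because their muscle compensates, so peak height may offer no deficit to rescue. Their weakness emerges as early fading.
2. Remove the blue-light offset and confirm flat retinal-free traces, because optical artefacts distort the decline.
3. Calculate N(t) = ΔF(t)/ΔF(peak) for each well, which separates endurance from signal size.
4. Define the index I as mean N over a late window. Begin with 90–120 seconds, optimise control separation relative to scatter in a pilot, and fix it before screening to avoid bias.
5. Compute rescue = (I of treated mutant − I of vehicle mutant)/(I of vehicle wild type − I of vehicle mutant). Zero means no benefit, and one means wild-type endurance.
6. Reorder compounds that move toward wild type by, for example, three vehicle standard deviations across at least three independent replicates. First inspect peak size and timing, because weakening or delaying the response can imitate rescue.
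7. Validate the index and threshold on fresh controls, since neither is established.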